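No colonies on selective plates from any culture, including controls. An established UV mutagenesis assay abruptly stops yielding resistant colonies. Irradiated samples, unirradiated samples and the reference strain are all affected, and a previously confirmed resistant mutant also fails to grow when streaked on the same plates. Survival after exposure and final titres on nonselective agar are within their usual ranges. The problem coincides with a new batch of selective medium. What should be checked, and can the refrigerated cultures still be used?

The new selective medium is almost certainly at fault, since a confirmed resistant mutant fails on it while survival and titres are normal. The likeliest error is too much antibiotic, so check the stock concentration, units and volume added. Next, check whether the wrong antibiotic was used, and then whether the base was wrong, lacked a supplement or had the wrong pH. Degraded antibiotic would give extra growth, so it does not fit.

To separate these, streak the resistant mutant and its sensitive parent on the new base without drug, on plates made with a freshly prepared antibiotic stock, and on an old plate if any remain. Failure without drug implicates the base, while mutant growth with fresh stock implicates the previous stock or its addition. If the mutant fails everywhere, revive it from the freezer and retest.

The refrigerated cultures are probably usable if they had finished their recovery growth and have been stored for only a few days, because the mutations are already fixed. Replate them on validated medium without regrowing them, and repeat the titres that day. If viability has dropped appreciably or the reference strain falls outside its usual range, repeat the experiment. Cells chilled straight after irradiation are best replaced.

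Record the failed plates as invalid rather than zero, and test each future batch with both control strains before use.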